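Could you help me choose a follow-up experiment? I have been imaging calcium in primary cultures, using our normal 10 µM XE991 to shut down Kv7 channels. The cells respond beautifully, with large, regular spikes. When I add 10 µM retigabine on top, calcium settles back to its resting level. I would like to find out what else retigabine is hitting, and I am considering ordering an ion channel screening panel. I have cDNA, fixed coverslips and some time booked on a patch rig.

Before ordering the panel, find out how much Kv7 current survives your XE991. At 10 µM, channels containing Kv7.5 keep around half their current, and retigabine can push it higher than it was before either drug. Kv7.4 is mostly blocked and hardly recovers. Your large spikes cannot distinguish these cases, since losing part of the current may be enough to reach threshold.

1. Run quantitative PCR for the Kv7 subunits on your cDNA. Back it up by staining the coverslips, but do not rank subunits by the brightness of different antibodies.

2. Estimate the surviving fraction as u = 1/(1 + concentration/IC50). Use 1–5 µM for the IC50 of Kv7.1–7.4 and about 60 µM for Kv7.5. Substitute measured inhibition when you can, because the formula overstates what remains of Kv7.5.

3. Multiply u by the fold increase retigabine produces at the relevant voltage. If the answer approaches or exceeds one, Kv7 alone could explain your traces. Expect no rescue through Kv7.1, which retigabine does not activate.

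4. Spend most of your rig time testing this directly. Record current in vehicle (Iv), XE991 (Ix) and both compounds (Ir), then calculate (Ir − Ix)/(Iv − Ix). A value of one is full rescue. Include cells expressing Kv7.4 for comparison. If you also transfect Kv7.5, you may need to add Kv7.3, as it expresses poorly alone.

5. Record membrane voltage together with calcium. Restored Kv7 current should repolarize the cells as the spikes stop, and the effect should fade as you make the block more complete.

If retigabine still works once you have verified near-complete block, look for another target, starting with calcium channels. Other groups' results are mixed, so let your own recordings decide. The rescue evidence comes from transfected heteromers at −20 mV and does not exclude an additional action in your cultures.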